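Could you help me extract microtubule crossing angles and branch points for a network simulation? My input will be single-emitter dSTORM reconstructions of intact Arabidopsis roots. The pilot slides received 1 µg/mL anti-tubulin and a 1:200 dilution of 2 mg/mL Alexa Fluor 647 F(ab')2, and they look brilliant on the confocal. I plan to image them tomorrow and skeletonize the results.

Your 1:200 secondary works out to 10 µg/mL. In intact roots, that much can cause out-of-focus glare and overlapping blinks, giving false junctions or nothing traceable. Before skeletonizing, stain new roots with the same primary concentration and 0.02, 0.04, 0.1 or 0.4 µg/mL secondary. Pick the best localization precision, background included, that leaves filaments continuous, since gaps create false ends. Expect around 0.04-0.1 µg/mL, but findings differ between labs, so inspect your own series. Only then trace the network and measure its angles.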